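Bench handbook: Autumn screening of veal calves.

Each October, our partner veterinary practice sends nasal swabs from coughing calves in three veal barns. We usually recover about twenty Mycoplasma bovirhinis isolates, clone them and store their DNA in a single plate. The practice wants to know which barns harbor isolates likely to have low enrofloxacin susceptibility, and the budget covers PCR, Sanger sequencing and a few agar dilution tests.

1. Allocate three wells per isolate, with specific primers for gyrA, parC and parC′. The last is a common, divergent homolog that can be mutated while parC reads as wild type.
2. Sequence every product, because either homolog may carry the change. Repeat the test if both fail to amplify.
3. Score a GyrA Ser83 substitution plus a Ser80 substitution in either homolog (Escherichia coli numbering) as predicted low susceptibility. A higher-susceptibility call requires all homologs present to be wild type.
4. Spend the agar tests on other combinations, parC′-only mutants and some predicted susceptible isolates, since the role of parC′ remains functionally untested.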